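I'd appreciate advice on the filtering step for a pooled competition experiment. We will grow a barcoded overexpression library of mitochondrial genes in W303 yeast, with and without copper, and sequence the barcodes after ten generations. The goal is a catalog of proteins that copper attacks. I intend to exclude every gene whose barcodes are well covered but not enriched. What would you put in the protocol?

I would change the exclusion rule, because good coverage cannot reveal protection that the host does not display. Extra Yah1, the mitochondrial ferredoxin, gives W303 no detectable copper protection despite being a real target. It does protect BY4741, where rescue depends on a Hap1 defect and is suppressed by restoring HAP1.

Build the pool in BY4741 as well, with barcoded empty vectors in both libraries. Leave SOD2 and the methionine sulfoxide reductases intact. Without the former, extra Yah1 worsens copper sensitivity, and without the latter, rescue disappears.

Titrate copper separately so that each host slows moderately. For BY4741 in yeast nitrogen base with 2% glucose, start around 0.6–1.1 mM copper nitrate. Within each host, calculate each gene's log abundance ratio between treated and untreated pools, then subtract the empty-vector value.

Before excluding a candidate, compare a partial loss-of-function allele with its W303 parent at about 0.7–1 mM copper, which barely inhibits the wild type. This exposes ferredoxin's role even there. Check hits for protein damage, since pathway neighbors can be enriched too.

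Budget for two pools, and carry unenriched genes forward as unresolved.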